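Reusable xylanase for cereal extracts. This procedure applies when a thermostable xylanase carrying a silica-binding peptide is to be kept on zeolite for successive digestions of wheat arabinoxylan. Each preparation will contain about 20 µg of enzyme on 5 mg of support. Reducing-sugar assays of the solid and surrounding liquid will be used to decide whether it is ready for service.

1. Rotate the washed particles in 100 µL of 10% glutaraldehyde for 1.5 hours at 4 °C. This prevents detectable xylanase elution, whereas 0.5% leaves about half of a similarly tagged β-glucosidase removable.
2. Rinse three times with 500 µL of pH 6 phosphate to clear the reagent.
3. Extract an aliquot and an uncrosslinked control with 100 µL of 1 M betaine, pH 6, for three five-minute rounds at room temperature. Buffer leaves the peptide attached and cannot expose weak crosslinking.
4. Assay solids and extracts. Issue active preparations when only the control releases enzyme.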